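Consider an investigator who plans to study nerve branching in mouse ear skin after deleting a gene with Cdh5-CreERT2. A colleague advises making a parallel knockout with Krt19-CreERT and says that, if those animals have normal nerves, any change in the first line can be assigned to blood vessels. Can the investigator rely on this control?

No, normal nerves in the second line would not establish a vascular cause. The advice addresses a real problem, since in dorsal skin Cdh5-CreERT2 recombines in the perineurium as well as in endothelium. There, Krt19-CreERT reaches perineurium while sparing vessels, and it can expose a sheath function: using it to delete Alk1 reduces laminin and produces thinner, more branched labeled nerves. Its labeling is sparse, however, so a real role can go undetected. The control is informative when positive, provided that the hair follicles it also targets are inspected for shape and cycling.

For the ear, first map Cdh5-CreERT2 activity with tdTomato at the intended age and dose. Stain thick sections for CD31 and neurofilament, and search confocal stacks for reporter-positive, CD31-negative sleeves around bundles containing more than five fibers. Where vessels label well and sleeves are absent, perineurial deletion is unlikely and the extra cross can be omitted. Where sleeves are present, test whether their cells express and lose the gene. If they do, report a phenotype of "Cdh5-expressing cells" and repeat the knockout with an endothelial driver confirmed to spare them.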